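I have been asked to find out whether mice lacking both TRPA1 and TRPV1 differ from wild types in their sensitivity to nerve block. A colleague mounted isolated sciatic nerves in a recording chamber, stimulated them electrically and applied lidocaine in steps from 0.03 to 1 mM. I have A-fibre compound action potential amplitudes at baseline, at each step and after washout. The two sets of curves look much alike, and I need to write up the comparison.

Similar responses to lidocaine in these genotypes make me pause, because there is a setting where that similarity misleads. When sciatic nerves are stimulated to release CGRP, 30 mM lidocaine brings in a channel-independent route, partly fed by internal calcium stores, while wild-type release falls. The genotypes converge, although at 10 mM losing either channel removes nearly all release.

These recordings stop at 1 mM, however, and they measure conduction, which lidocaine suppresses by blocking sodium channels. Secretion does not enter the measurement, and the concentrations are far below the troublesome one. I can use the standard analysis.

I will divide each amplitude by that nerve's baseline, confirm recovery after washout and fit an inhibition curve for each nerve. Then I will compare log IC50 values between genotypes, counting each animal once, and report the IC50 ratio with its confidence interval. If that interval is narrow and includes one, I will conclude that losing the channels makes little difference to A-fibre block under these conditions.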